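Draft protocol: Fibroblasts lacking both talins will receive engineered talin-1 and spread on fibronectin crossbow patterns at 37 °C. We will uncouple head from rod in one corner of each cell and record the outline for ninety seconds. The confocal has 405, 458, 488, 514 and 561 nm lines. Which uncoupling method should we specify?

Comments: Compensation by talin-2 is no concern, since these cells lack it. The demanding part is that one joint must carry force and then let go within a short recording. Choosing it for strength alone leaves release unproven, and failed release reads as mechanical resilience.

Covalent PhoCl or PhoCl2c would invite that mistake, with a corner that stays spread apparently needing no talin. Despite the tension on talin, neither produces collapse at around 1,000 mW/cm², and the reason is unknown. Noncovalent AsLOV2-Zdk2 lasts about 170 seconds on average at 11 pN in darkness and opens under weak light.

1. Split after residue 447, making head–mCherry–AsLOV2 and Zdk2–YPet–rod.
2. Use V416L, whose slow rebinding limits reconnection between pulses.
3. Verify that spreading in the dark requires both chains.
4. Image at 514 and 561 nm, since 488 nm activates the switch.
5. Pulse the corner repeatedly at 458 nm, starting near 3 mW/cm² with four scan iterations.
6. Confirm that the rod moves inward while the head stays.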